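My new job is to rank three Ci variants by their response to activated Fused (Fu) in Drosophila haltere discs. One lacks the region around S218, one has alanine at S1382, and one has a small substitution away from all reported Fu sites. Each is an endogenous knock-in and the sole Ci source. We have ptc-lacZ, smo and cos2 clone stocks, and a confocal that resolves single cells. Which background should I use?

Halteres are small, but single-cell resolution makes clone measurement manageable.

What gives me pause is the temptation to sharpen an assay by removing a brake, when the targets differ in which input sites they retain. A brake can have other jobs, and damaged targets may need those more than intact ones do. The background could then create the ranking.

Removing Cos2 would block Ci processing, but two of my variants have lost Fu sites. I suspect they would score too low, even below zero, and I'd call them unresponsive.

In wing discs lacking Cos2, Fu strongly stimulates intact Ci, yet leaves variants missing a site cluster unchanged or inhibits them, even hyperactive ones that otherwise respond well. The cause is unknown, and halteres may differ. So I'll express Fu in smo clones both with and without Cos2, including no-Fu baselines and dose-matched wild-type Ci throughout. I'll normalize to wild-type haltere borders, subtract the baselines and test two-sided. Wild-type Ci should rise without Cos2 if the kinase works. I'll rank with Cos2 present and report the other background separately.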